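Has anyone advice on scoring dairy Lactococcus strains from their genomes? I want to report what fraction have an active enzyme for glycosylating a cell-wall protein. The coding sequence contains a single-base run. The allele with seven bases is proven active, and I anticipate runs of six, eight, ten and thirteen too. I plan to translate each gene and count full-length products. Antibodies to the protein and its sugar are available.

Best answer: Translation will overcount if your enzyme behaves like PptA of Neisseria meningitidis. That enzyme modifies pilin with an eight-base repeat but adds no detectable phosphorylcholine with eleven, which is also in frame.

Call your proven allele ON, six and eight OFF, and ten and thirteen unresolved. For each unresolved length, blot denatured protein from a few independent strains beside active and frameshifted controls. Resequence those cultures and confirm the cell-wall protein is present. With good controls, consistent sugar signal means ON, and consistent absence makes those strains OFF.

Follow-up: How much can I trust that blot, and what if the strains disagree?

Reply: Denaturing removes sugar interference on meningococcal pilin, but your protein is a different case, so trust the blot only when your controls work. A negative doesn't prove that length is responsible. If strains disagree, leave that length unresolved and inspect other pathway genes. Meanwhile, try reporting a range from ON/total to (ON + unresolved)/total. Proceed if your conclusion holds throughout, and otherwise assay further, starting with the commonest unresolved length.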